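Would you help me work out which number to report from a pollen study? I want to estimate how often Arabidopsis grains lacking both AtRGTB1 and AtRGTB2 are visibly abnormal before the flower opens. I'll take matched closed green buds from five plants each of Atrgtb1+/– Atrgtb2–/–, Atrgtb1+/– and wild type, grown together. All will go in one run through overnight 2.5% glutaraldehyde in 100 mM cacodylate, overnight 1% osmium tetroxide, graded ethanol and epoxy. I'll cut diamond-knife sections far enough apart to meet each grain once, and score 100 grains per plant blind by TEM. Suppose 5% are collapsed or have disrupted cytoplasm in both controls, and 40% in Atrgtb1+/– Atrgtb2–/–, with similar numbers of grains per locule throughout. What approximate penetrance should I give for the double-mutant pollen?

The 40% describes a mixture of genotypes. An Atrgtb1+/– Atrgtb2–/– plant makes two kinds of pollen in equal numbers, with half lacking both genes and half retaining a working AtRGTB1. Similar grain numbers per locule argue against the double mutants having disappeared before sampling, so they should still make up about half of what you score. Damage from fixation or sectioning is covered by the 5% in controls processed alongside them.

If the grains retaining AtRGTB1 are abnormal at that background rate, then 0.40 = 0.5 × p + 0.5 × 0.05, which gives p = 0.75. Discounting double mutants that would have looked abnormal anyway gives (0.75 − 0.05)/0.95, or about 74%, which is practically the same.

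TEM cannot genotype a grain, and those sibling grains also lack AtRGTB2, so their background rate is an assumption. It is a reasonable one for largely redundant paralogues, and the estimate is not very sensitive to it, since doubling their rate to 10% would only lower p to 70%. That is within the counting uncertainty, which for 500 grains is roughly nine percentage points either way on p at 95% confidence. For your actual interval, calculate p for each of the five plants and use their spread.

Report a penetrance of about 75% in double-mutant pollen at the closed-bud stage, inferred from 40% abnormal grains overall, 1:1 segregation and a 5% background.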